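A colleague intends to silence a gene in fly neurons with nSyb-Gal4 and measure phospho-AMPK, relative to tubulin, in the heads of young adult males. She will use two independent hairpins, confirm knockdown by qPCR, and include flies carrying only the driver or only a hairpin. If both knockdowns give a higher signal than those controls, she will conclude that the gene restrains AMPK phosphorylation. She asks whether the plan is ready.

Add a cross of nSyb-Gal4 to a hairpin that targets nothing in the fly, and make those offspring the main comparison. Match the background to the knockdown lines as closely as possible. Driving such a hairpin is enough to lift phospho-AMPK in these heads about two- to threefold over the driver alone, so the present plan could meet its own criterion with an irrelevant gene.

None of her safeguards would catch this. The driver-only and hairpin-only flies express no hairpin. Both knockdown lines can produce the same nonspecific increase and appear to confirm each other. The qPCR can show that the transcript fell, but cannot say why phosphorylation rose.

She should keep those checks, add two or three driven hairpins against unrelated genes to see how much lines vary, and blot everything side by side. If her knockdowns land among the driven controls, the gene may still matter, but the blot will not have shown it. I would approve the plan once her conclusion requires a signal clearly above the non-targeting hairpin and that spread.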